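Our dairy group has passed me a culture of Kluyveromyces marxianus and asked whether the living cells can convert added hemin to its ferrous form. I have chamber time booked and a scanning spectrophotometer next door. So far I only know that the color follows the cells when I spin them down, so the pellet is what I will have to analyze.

I need to limit the pyridine these cells meet. At 40%, ferrous signal can keep growing after sampling, probably through lysis, whereas 10–20% is fairly steady even in alkali. With oxygen excluded, I'll strip the surface for 1–2 minutes using 10% pyridine in 0.2 M NaOH, spin out the cells, and only then raise the liquid to 20% for reading at 557 nm.

Evidence for that choice is thin, so I'll try 10%, 20% and 40% on this species, keeping the lowest that gives steady scans and adequate recovery after dithionite.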